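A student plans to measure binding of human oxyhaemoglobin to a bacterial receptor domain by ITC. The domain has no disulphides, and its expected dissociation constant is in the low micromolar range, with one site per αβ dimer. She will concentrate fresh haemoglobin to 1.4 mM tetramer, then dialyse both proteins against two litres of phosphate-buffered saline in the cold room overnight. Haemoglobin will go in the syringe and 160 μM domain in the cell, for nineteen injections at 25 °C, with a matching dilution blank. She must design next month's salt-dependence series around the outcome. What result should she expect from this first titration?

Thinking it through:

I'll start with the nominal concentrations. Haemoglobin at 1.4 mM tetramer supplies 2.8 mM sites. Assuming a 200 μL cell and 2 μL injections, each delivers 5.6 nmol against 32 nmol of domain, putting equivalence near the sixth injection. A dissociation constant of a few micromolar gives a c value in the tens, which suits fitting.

That assumes both proteins survive the night. She concentrates first, so 5.6 mM oxygenated haem will stand for many hours without reductant. Oxyhaemoglobin autoxidises to give superoxide and then peroxide, and at that concentration even a small fraction could damage binding surfaces.

Chemistry takes me only as far as that possibility. The rest has been observed experimentally: above about 1 mM tetramer, overnight dialysis in plain buffer can abolish the ITC binding signal, even in the cold. The evidence is narrow and the oxidative explanation unconfirmed, but she should expect a trace that probably looks much like her dilution blank. It would be a false negative, and no basis for a salt series.

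She should instead dialyse both fresh proteins with 1 mM β-mercaptoethanol, adding 140 μL of neat liquid to her two litres just before use, and run the blank in that dialysate. Her domain has no disulphides for it to harm.

A small portion dialysed separately in plain buffer would show whether the protection matters. If only the protected pair binds, handling is the cause. If both bind alike, her system tolerates the night. If neither gives heat, she should then try another temperature, since the binding enthalpy may be near zero. She should design the salt series only once a protected titration has given a clear isotherm.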